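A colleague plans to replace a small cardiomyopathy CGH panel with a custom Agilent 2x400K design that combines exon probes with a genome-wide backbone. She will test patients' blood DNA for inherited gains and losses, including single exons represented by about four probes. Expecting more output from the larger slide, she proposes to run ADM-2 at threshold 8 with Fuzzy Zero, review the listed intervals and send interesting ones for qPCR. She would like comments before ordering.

The main change I recommend is to call at threshold 6 with Fuzzy Zero switched off. Her qPCR step can expose a false call, but it cannot rescue a variant that never appears on the list.

ADM-2 gives credit for both the height of a shift and the square root of its probe count. A real four-probe change can fall short of 8 while a lengthy, slight drift clears it. Fuzzy Zero loses true calls as well. On the custom design where this is established, going from 6 to 8 forfeits around half the true calls, if unvalidated database matches are counted as true. She should anticipate losses on her slide, although their size there is unsettled.

I would revise the workflow in this order.

1. Aim for a derivative log ratio spread of at most 0.2, and repeat arrays at 0.3 or higher using fresh or repurified DNA. These limits are practical, though others may serve equally well.

2. From the threshold 6 output, take intervals with a minimum of two probes and an absolute mean log2 ratio over 0.3.

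3. Keep those in which a third or more of the probes are over +0.5 for gains or under −0.8 for losses. A three-probe call needs two.

4. Read each entire profile with a second trained person, including filtered-out calls and uncalled regions. Mark candidates likely, possible or unlikely.

5. Retain qPCR for everything reportable.

Before launch, she should gather about ten confirmed variants of two to five probes, identified without depending on threshold 8. She should call typical-quality arrays of these at both thresholds, each with and without steps 2 and 3. This reveals the misses without explaining them. If confirmed variants fail the filter, it should serve only to set inspection priority. She may keep 8 if it recovers every variant found at 6. Otherwise, she should launch at 6.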